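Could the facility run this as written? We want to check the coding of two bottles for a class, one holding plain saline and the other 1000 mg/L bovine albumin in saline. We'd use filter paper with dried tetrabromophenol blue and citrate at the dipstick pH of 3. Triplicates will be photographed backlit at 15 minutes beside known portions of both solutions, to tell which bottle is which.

You are reusing a recipe on a different support, which can weaken an indicator's response for reasons that remain uncertain. On filter paper, this dye's calibration can be two to three times steeper at pH 4, and surplus buffer can flatten it. Your spots may well be giving up some sensitivity.

That matters when small differences must be resolved. You have only two possibilities, no protein or a great deal, and pH 3 still separates those. Any lost response affects your references equally and cannot reverse the order. We'll run it as written and assign the albumin code to the bottle whose spots match the bluer reference.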